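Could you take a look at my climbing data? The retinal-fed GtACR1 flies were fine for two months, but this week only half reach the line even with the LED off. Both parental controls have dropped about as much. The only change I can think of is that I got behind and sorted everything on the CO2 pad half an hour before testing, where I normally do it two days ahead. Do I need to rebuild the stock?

No, there's no reason to rebuild it. The CO2 is by far the likeliest cause, since half an hour is too little recovery for a climbing assay. Flies can look normal within minutes yet climb poorly for hours, or longer after a lengthy spell on the pad. Both parental controls dropping by the same amount, with the LED off, also points to shared handling rather than GtACR1.

Go back to sorting two days ahead, with 24 hours as a minimum. Keep each batch on the pad for less than about five minutes at the lowest flow that holds them still, and tip them into the test vials without anaesthetic. Give them 15 to 30 minutes to settle before testing. If you get behind again, use an aspirator or postpone the test by a day.

The quickest check is to retest this week's flies after two days on fresh retinal food in the dark. For a firmer answer, split one batch of controls, gas half of them 30 minutes before the assay, and test them alongside the rested half. If only the freshly gassed flies struggle, you have your explanation.

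Should well-rested flies still climb badly, look at what else all three genotypes share. Check first whether they were older than usual, given that you were running behind, then the room temperature and time of day, and finally whether a new batch of food is wet enough to leave them sticky. A fresh collection tested at your usual age, in clean, dry vials, would be the next step.

I'd leave this week's run out of the main analysis for all genotypes and note the reason. Normalising to the controls won't reliably rescue it, because a low baseline leaves less room to see silencing, and CO2 may not affect every genotype equally. Your previous two months of data still stand.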